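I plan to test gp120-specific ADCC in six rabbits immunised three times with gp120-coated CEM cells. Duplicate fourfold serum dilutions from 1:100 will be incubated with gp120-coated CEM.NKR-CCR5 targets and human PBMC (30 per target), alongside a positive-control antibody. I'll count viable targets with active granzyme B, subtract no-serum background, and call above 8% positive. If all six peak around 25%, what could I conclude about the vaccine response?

The interpretation depends on what the rabbits saw during immunisation. They received whole human CEM cells as well as gp120, and three doses should raise strong antibodies against HLA and many other human surface proteins. CEM.NKR-CCR5 targets derive from the same line and share most of those antigens. Rabbit IgG can engage human CD16, so these antibodies can trigger NK cells to deliver granzyme B whether or not gp120 is present.

To mislead, this activity need only exceed 8% at dilutions starting from 1:100. Antisera against foreign cells commonly remain reactive at dilutions in the thousands, so it could readily account for the whole 25%. Similar peaks in all six animals could simply reflect the assay's plateau. Subtracting the no-serum background removes only antibody-independent activity, and the positive control shows only that the assay works. Preimmune serum would also miss the problem, because the anti-cell antibodies are induced by vaccination.

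The result would therefore show that the sera mediate ADCC-type activity against these targets, but would not establish any gp120-specific ADCC. Anti-CEM antibodies are likely to contribute much or all of it. Each serum should be titrated on uncoated and coated targets side by side, with uncoated targets expected to be strongly positive too. Because that background may saturate the assay, the sera should be adsorbed with uncoated CEM cells until it disappears, then retested. Activity remaining only against coated targets would support a gp120-specific response. Immunising with purified gp120 would avoid the problem.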